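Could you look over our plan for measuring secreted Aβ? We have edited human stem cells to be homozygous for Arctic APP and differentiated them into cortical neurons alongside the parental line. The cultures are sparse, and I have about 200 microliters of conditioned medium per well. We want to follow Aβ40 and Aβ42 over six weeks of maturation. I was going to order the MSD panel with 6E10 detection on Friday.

Try the 4G8 version alongside it before committing. Arctic changes a residue that lies within the 4G8 site, which makes 6E10 look safer, but epitope position cannot rank whole assays. Indeed, 4G8 is said to be the more sensitive panel for young Arctic knock-in mouse brain. That claim is lightly supported and may not carry over to medium, so let your samples decide.

1. Pool spare medium from the earliest time point, keeping the two lines separate.
2. Run identical twofold dilutions on both kits, starting as concentrated as the protocol allows. Include the same proportion of fresh medium in blanks and standards.
3. Spike additional aliquots with known peptide to check recovery.
4. Assess Aβ40 and Aβ42 individually. Keep the kit that quantifies them furthest down the series with good recovery and consistent dilution-corrected values.
5. Calibrate each line against its own synthetic peptides, Arctic or normal, before comparing amounts between lines. Even the winning kit could under-read the mutant.

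For the time course, report fold changes within each line and Aβ42/Aβ40 beside the concentrations.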